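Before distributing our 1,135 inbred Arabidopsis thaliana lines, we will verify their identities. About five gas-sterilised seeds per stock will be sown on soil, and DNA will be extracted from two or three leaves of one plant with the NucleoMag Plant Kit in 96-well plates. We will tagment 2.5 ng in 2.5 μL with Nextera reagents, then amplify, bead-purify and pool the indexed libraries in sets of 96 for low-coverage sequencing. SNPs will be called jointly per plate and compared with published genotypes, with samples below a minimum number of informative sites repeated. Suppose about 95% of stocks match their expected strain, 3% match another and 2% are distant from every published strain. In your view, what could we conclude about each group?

Inbred Arabidopsis lines are almost entirely homozygous, so even one read usually reveals the genotype at a site, and thousands of scattered SNPs make a strong fingerprint. Could low coverage create false mismatches? Random errors will not reproduce another strain's fingerprint, and samples with too few sites are repeated, so it is an unlikely explanation here.

The 95% can be accepted as correctly identified, apart from any near-identical strains that the SNPs cannot separate. This checks identity through one plant and does not measure the purity of each seed lot.

The 3% are other known strains, pointing to mislabelling, stray seed or a sample swap. Reciprocal matches and plate positions can help locate the error.

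The 2% do not correspond to any published genotype. They could be unsequenced lines, outcrossed progeny or mixed DNA, with excess heterozygosity favouring the latter two.

Distribute the matching stocks, and hold the other 5% while you genotype several fresh plants from each to decide which need relabelling or replacing.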